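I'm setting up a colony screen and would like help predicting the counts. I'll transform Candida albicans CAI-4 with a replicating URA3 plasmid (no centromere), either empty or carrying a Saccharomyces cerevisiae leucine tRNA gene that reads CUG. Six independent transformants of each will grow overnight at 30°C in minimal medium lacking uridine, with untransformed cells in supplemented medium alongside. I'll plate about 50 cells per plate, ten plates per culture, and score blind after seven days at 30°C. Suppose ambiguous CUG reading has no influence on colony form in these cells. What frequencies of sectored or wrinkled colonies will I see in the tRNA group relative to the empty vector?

Candida albicans normally reads CUG mostly as serine. The introduced tRNA competes for those codons and inserts leucine more often, while the empty vector provides the same backbone, URA3 selection and growth conditions without that extra ambiguity. If ambiguity has no influence on colony form, both groups are left with the background rate of spontaneous switching and other variation.

Replicating plasmids without a centromere are unstable in Candida and can integrate, so it is reasonable to wonder whether insertions could produce odd colonies. To create a difference between groups, though, they would have to hit morphology genes much more often with the tRNA construct. The backbone is shared, integration is mostly by homology, and disrupting one copy of a gene in a diploid usually has little visible effect. A rare affected transformant would also stand out against its five companions. Insertion damage is therefore very unlikely to shift the comparison.

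You should see about the same frequency of sectored or wrinkled colonies in both groups, giving a ratio near one. The absolute background depends on your stock and medium, but most colonies should be smooth. You will score roughly 500 colonies per culture and 3,000 per group, so an illustrative background of 1% would give about 30 variants in each, with chance differences of ten or so being unremarkable. Compare the groups using the six transformants as your replicates.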